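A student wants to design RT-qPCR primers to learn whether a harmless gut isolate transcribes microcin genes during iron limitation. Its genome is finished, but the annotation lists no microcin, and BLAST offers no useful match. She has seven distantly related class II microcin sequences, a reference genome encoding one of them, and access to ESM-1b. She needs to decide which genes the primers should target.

The primers depend on finding the right ORF, so we derive the search from how its data arise.

1. Gene callers can overlook tiny genes. Translate all six frames and keep ORFs of 30–150 residues. This produces tens of thousands of candidates, almost all irrelevant.

2. ESM-1b returns a vector hⱼ for each of a peptide's L residues. Averaging gives x = (1/L)Σhⱼ for an ORF, and likewise q for a full-length query. Nothing in this operation fixes the vector's length.

3. With θ as the angle between the vectors, expand the squared Euclidean distance:

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Distance responds to both length and angle, while the customary cosine score retains only the angle.

4. A larger background contains more unrelated ORFs that point roughly along q. Length may help separate them from relatives, although that explanation is untested. In practice, cosine can miss a real microcin with every query, so an empty shortlist is weak evidence of absence.

5. Setting both lengths to one reduces the expression to 2(1 − cos θ). Normalizing therefore restores the cosine ranking exactly. Keep the raw vectors and sort by ascending Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, which performs similarly.

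6. Algebra cannot guarantee better retrieval, and experience across labs is mixed. Check that the other six queries place the known microcin in the top five of the whole reference genome.

7. Search the isolate and plot each query's 50 smallest distances. Prefer ORFs in the top two for several queries, followed by a gap.

8. False positives are common. Before ordering primers, look for a 15–18-residue double-glycine-type leader, hydrophobic residues at −4, −7 and −12 from the cleavage site, and roughly 12–26% glycine. Nearby genes for a peptidase-containing ABC exporter and a membrane fusion protein strengthen the case.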